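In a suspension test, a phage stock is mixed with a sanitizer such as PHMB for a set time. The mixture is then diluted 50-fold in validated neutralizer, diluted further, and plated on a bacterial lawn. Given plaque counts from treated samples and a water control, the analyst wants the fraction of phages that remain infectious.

Let S be the surviving phages per mL, v the volume plated, d the dilution after neutralization, and k the mean number of survivors traveling together. Each group produces one plaque, so

expected plaques = S × v × d ÷ (50k).

The usual titer, plaques × 50 ÷ (v × d), thus estimates S/k. Reading it as survival assumes k = 1. PHMB can raise k by clumping intact particles before the neutralizer ever acts.

If k is constant, two predictions follow. Equally plated adjacent tenfold dilutions split their N plaques 10:1, leaving N/11 on the weaker, with binomial standard deviation 0.29√N. Also, since S cannot increase, titers cannot rebound beyond control scatter.

Test both using consecutive dilutions at 0, 2, 10, 20 and 30 minutes in three independent trials. Repeated failure suggests aggregation and leaves inactivation unquantifiable, although S is at least the highest well-supported titer at or after the contact time.

Passing does not prove k = 1, so for PHMB, log₁₀(control ÷ treated) describes only lost plaque-forming units. No measured correction exists, and electron microscopy is needed to tell clustering from destruction.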